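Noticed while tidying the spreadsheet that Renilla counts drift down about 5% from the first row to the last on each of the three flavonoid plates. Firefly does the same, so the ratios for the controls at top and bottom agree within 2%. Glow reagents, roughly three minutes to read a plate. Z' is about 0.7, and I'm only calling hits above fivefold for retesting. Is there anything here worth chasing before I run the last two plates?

No, there's nothing here worth chasing, so run the last two plates the same way. A 5% fall in both signals over a three minute read most likely reflects a little glow decay or a small temperature or dispensing gradient. Renilla is there to correct for shared drift like this, and your top and bottom controls agreeing within 2% shows that it does. With a Z' of 0.7 and a fivefold cutoff, the remaining error could only affect a compound sitting right on the line.

Keep the layout, reagent equilibration and delay before reading the same so that all five plates stay comparable. Your effort is better spent on the retest list:

1. Check the raw firefly and Renilla counts for each hit. A toxic compound can inflate the ratio by lowering Renilla, so look for a real rise in firefly.
2. Include near misses, say above 4.5-fold, if you have room, since ordinary well scatter matters more than this drift.
3. Retest with a dilution series from fresh stock. Some flavonoids inhibit firefly luciferase or precipitate at high concentrations, so a lower dose may give the stronger response.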